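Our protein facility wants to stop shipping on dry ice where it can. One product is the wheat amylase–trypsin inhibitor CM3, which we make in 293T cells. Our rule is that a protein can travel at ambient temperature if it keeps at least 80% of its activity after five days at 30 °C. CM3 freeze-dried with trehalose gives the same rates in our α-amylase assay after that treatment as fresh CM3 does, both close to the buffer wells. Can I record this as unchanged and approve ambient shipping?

You cannot approve it yet. Rates that match the buffer wells mean that neither sample inhibits, so your retention figure is effectively zero divided by zero. Fresh CM3 from human cells can lack activity against both α-amylase and trypsin, and so can 0.19, CM1 and CM3 from Pichia. Your assay would look the same whether the warm spell ruined the protein or left it intact.

Base the decision on α-glucosidase, the enzyme that human-cell CM3 has been found to inhibit. The evidence is slender, so establish the assay on your own material.

1. Put fresh and treated CM3 into the same phosphate buffer and measure their concentrations. Remove or match trehalose, Tris, imidazole and glycerol, whose interference could pass for surviving activity.
2. Dilute yeast α-glucosidase to roughly 0.1 U/mL in 100 mM phosphate, pH 6.8, and adjust for linear progress curves.
3. Combine 50 µL with 50 µL of serially diluted CM3 for 10–15 minutes at 37 °C.
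4. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and monitor 405 nm for 20 minutes. Stay near or below Km so that competitive inhibition remains visible.
5. Correct for no-enzyme slopes and compute I = 1 − (CM3 rate / matched-buffer rate).
6. Require dose-dependent inhibition by fresh CM3, inhibition by acarbose and none from a mock purification. Set your dose range from this pilot. If fresh CM3 fails, try a different source of α-glucosidase.
7. Calculate retention as 100 × IC50(fresh) / IC50(treated). If the curves stop short of 50%, use 100 × I(treated) / I(fresh) at a single dose in the roughly proportional region.

Your 80% rule allows the IC50 to rise by at most 1.25-fold, so run enough replicates to resolve that difference. Keep the dry ice until then. A pass will not establish that IgE binding or innate immune activity survives shipping.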